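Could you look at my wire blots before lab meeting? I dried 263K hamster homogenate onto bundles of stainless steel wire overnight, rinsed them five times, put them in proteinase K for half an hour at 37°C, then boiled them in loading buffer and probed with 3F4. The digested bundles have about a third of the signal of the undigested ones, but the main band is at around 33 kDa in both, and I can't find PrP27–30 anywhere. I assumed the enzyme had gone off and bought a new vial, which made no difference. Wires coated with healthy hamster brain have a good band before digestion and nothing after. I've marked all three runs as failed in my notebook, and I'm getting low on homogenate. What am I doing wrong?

Probably nothing, and I wouldn't count those runs as failed. PK clears the healthy-brain wires but leaves a third of the 263K signal, which is good evidence of protease-resistant PrP. Two vials giving the same result also argues against bad enzyme.

PrP27-30 appears when PK trims the exposed N-terminus of PrPSc, but PrP dried onto steel can survive as a weaker band at its original position. That may vary with strain and carrier, so confirm it for 263K on wires. I'd consider these explanations, in order:

- The N-terminus is shielded by the steel or dried film, so the surviving PrP stays at about 33 kDa. This mechanism is unproven, but it needs no fix. An antibody to the far N-terminus should still detect the band if it is full length, which 3F4 can't tell you because it sees both forms.
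- Trimmed PrP comes off during digestion and gets discarded. Add loading buffer directly to the digest to retain it, or methanol-precipitate the digest liquid and run it beside the wire extract.
- Digestion is incomplete, because infected brain carries more total PrP and tight bundles restrict access. Loosen the wires, shake them and try two and four times your PK concentration. The band may shift, but a dose that clears the healthy wires is enough for scoring.

You can check all three in one small run. Include healthy-brain wires and a few microlitres of liquid 263K and healthy homogenate, with and without PK, and stop the digests with about 2 mM PMSF. A shifted liquid sample beside an unshifted wire sample points to the surface as the cause. If you need to show PrP27-30 itself, try eluting in sarkosyl before digesting, though recovery may be poor.

To save homogenate, reprobe your existing membranes with the N-terminal antibody first, and freeze the remaining stock in single-use aliquots. For later experiments, score all PK-resistant signal regardless of size, provided the matched healthy wires are blank.

At lab meeting, show the infected and healthy lanes together and say, "Wire-bound 263K reproducibly retains PK-resistant PrP with no apparent size shift, while normal PrP is fully digested." Present shielding as your working explanation, and amend those three notebook entries.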